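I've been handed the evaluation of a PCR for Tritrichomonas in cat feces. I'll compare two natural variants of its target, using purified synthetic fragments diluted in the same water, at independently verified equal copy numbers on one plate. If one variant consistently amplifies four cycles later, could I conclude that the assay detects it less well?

Unequal input would be most people's first objection, but the copy numbers are matched. A late signal also makes me think of substances that ride along with samples and hamper detection, the way a vaccine's preservative can dim an antibody assay. Cat feces extracted directly on magnetic beads can delay nearly every PCR. Washing 100 mg in 2:1 chloroform:methanol and extracting the dried solids shortens that delay by about the gap I'm imagining.

That explanation needs something carried over from a specimen, however, and these templates have never touched feces. Both sit in the same clean water, leaving the variant itself as the difference. I'll run the comparison without any cleanup, and read a consistent lag as poorer detection of that variant.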